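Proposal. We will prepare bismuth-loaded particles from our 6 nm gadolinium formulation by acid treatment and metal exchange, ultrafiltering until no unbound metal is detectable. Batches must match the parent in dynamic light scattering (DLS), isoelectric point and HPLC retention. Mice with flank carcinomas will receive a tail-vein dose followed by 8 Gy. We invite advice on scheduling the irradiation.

Review. Free bismuth in the injection is the obvious concern, but your purification endpoint addresses it.

I am more interested in extensive handling of a material so close to a sharp biological cutoff. Around 6–8 nm, slightly larger objects pass into urine much more slowly. Your washes probably favor retention of larger particles, and DLS, already dominated by these, could overlook a gain of 1–2 nm. Borrowing the parent's schedule could then mean irradiating while circulating metal amplifies the dose to healthy tissue.

Your release criteria cannot show that clearance is preserved, so please leave the interval open. Compare both formulations by Taylor dispersion with ICP-MS detection. Even if they agree, budget at least three mice per formulation at the parent's interval, 1, 4 and 24 hours and 7 days, using the treatment dose. Assay each metal in blood, tumor, adjacent tissue, kidney, liver and spleen. Deliver the 8 Gy once blood and adjacent tissue have cleared and the tumor is still well loaded.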